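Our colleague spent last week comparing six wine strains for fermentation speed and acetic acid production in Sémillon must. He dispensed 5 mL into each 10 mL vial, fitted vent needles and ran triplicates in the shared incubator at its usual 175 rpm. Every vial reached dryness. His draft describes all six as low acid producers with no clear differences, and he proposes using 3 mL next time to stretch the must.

**Review:** Neither conclusion is secure, because shaking these vials widens replicate scatter and, at 5 mL, commonly suppresses acetic acid. He should keep the volume and repeat with the shaker off, the most consistent of the setups evaluated. Dropping to 3 mL while shaking would make matters worse: acetic acid and acetaldehyde would greatly overshoot normal wine, with mean CO2 curves still resembling larger shaken fermentations. Since evidence across labs is uneven, he should first run four strains both shaken and still, with six replicates, and see which gives lower coefficients of variation.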